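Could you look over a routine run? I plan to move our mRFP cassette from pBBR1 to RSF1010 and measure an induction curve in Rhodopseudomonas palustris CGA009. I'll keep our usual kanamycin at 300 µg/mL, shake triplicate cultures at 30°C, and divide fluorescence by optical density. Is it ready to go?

You are changing how a costly element is inherited, then averaging over its host's descendants. Over successive divisions, cells spared a cost tend to displace those paying it. HIV researchers meet this when integrated reporter copies fade from T cell cultures, probably because cells expressing viral genes are outgrown.

In your flasks, cells lacking the plasmid would contribute turbidity without fluorescence. Expect a signal several times too low, which you might blame on weak induction.

Switch to gentamicin at 300 µg/mL first. In CGA009 the two markers perform alike for pBBR1 with mRFP, but kanamycin gives under one plasmid per chromosome on RSF1010, as it does for pBBR1 with lacZ. The reason may be that it stops sensitive cells slowly and incompletely.

Time the arrest of wild type in your medium, and give survivors ten days to appear on antibiotic-free plates. Then check the new construct, induced and uninduced, by mid-exponential qPCR for the marker and dxs. Proceed if there is at least one marker copy per dxs copy.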